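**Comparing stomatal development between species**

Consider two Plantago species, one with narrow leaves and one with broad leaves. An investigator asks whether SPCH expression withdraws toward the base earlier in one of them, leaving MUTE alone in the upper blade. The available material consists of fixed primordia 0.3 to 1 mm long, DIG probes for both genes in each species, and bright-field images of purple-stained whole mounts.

This question turns on the most distal expressing cells, which chromogenic staining can overlook when they are dispersed. An apparent withdrawal of SPCH, with little MUTE overlap, may therefore reflect detection alone. Evidence for this loss is narrow and it need not affect both species, so no correction factor can be applied.

Both species should instead be mapped by tyramide-amplified fluorescence, even with one gene per specimen. Quench and block the hybridized, washed primordia. Bind mouse anti-DIG and then a peroxidase-linked secondary antibody, washing out each, and deposit fluorescent tyramide under conditions that leave sense controls empty. Stain the walls for two days with 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v). Collect full-length confocal stacks with sequential channels, using orthogonal views to verify that granular signal is epidermal.

Express each positive cell's distance from the base as a fraction of primordium length. Plot this against primordium length divided by mature leaf length. Where a nondividing petiole is present, repeat the calculation with it excluded.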